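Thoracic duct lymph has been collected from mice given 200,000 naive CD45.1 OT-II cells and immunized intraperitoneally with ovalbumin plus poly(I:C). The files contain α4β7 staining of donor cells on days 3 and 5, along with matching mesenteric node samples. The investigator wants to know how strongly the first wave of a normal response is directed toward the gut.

Each nodal percentage, P(n,t), depends on input number n and day t. Write it as P(5,000,t) + B(n,t), where B is the transfer effect. Subtracting across days mixes changes in B with ordinary kinetics, so a decline in lymph cannot measure B. Instead, hold the day fixed and add identically immunized low-dose mice:

B(n,t) = P(n,t) − P(5,000,t).

Competition predicts negative B. For 50,000–200,000 cells, however, B is positive on day 3 and near zero by day 5, while CXCR5 frequency and relative egress show no detectable shift. The mechanism is unknown, so estimate B on both days, with confidence intervals.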